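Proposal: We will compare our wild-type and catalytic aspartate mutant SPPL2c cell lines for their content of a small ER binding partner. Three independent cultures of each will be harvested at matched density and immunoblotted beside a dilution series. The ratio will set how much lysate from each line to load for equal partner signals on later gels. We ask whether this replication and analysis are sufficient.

Review: The comparison uses a mutation that may disable more than one function, which misleads when the whole outcome is attributed to just one. A BRAF mutation intended to prevent kinase pairing, for example, also weakens binding of certain drugs, making pairing seem more necessary to their action than it is. Similarly, SPPL2c's aspartates can support protective binding as well as catalysis, so a drop in the partner need not reflect lost proteolysis.

That may well happen in these cells, but the proposal assigns no mechanism. It asks how much lysate to load, and a line with half as much partner needs twice the lysate, whatever the reason. Further mutants or binding assays could not change that number.

Proceed with three cultures per line, which is reasonable for a loading estimate. Keep the bands within the linear range, express the partner per microgram of protein, and set the loads from the mean ratio.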